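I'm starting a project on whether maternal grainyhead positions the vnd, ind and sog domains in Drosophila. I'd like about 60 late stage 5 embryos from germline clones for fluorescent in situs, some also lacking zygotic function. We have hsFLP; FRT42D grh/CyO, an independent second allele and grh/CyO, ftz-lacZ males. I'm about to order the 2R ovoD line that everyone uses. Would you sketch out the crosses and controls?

The pairing of grh with that particular ovoD line is the problem. The common 2R ovoD chromosome is lethal over grh alleles, so you would get essentially no mothers, even with matching FRTs. The transgene is thought to disrupt grh, but this hasn't been established by mapping. You can check the lethality in an unshocked cross of the balanced stocks, where a third of adults would normally lack the balancer.

Order FRT42D ubi-GFP and proceed as follows.

1. Put those males with your hsFLP; FRT42D grh/CyO virgins. Heat the larvae at 37°C for one to two hours, two days running. Don't substitute X-rays, which may cause patterning artifacts.
2. Gather non-Curly virgin daughters. Keep some from unheated vials too, and verify that virtually all their eggs glow.
3. Give one cage wild-type males to test maternal loss. Give another your heterozygous males, which makes half the clone-derived embryos zygotic nulls as well. No father should carry GFP.
4. Set your fluorescence threshold with GFP and non-GFP stocks, then pick the dark embryos while they are alive. Any germline that is still heterozygous supplies GFP to all its eggs, so the dark ones are your mutants.
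5. Measure the yield in a small collection. Divide 60 by the product of the dark fraction and the fraction recovered at the right stage. If those were 0.05 and 0.4, you would screen 3,000. Hybridize your probes together to save material.
6. Test ftz-lacZ before relying on it. Half the dark embryos from balancer fathers should show stripes, but very few may, possibly because Grh supports ftz expression. Calling the rest nulls could double the apparent number. If staining falls short, validate another marker or report zygotic genotype as unknown.
7. Repeat with deficiency fathers and with clones of your second allele, since changing fathers cannot rule out a linked maternal-effect mutation.
8. Match stages closely and present the whole range of patterns.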